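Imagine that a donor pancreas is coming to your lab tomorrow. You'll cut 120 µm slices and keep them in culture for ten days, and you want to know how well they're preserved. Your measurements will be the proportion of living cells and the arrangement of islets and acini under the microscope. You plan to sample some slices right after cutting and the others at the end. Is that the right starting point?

It is. Some of you will be tempted to wait a day, so let's recall when waiting is called for. If you measure glucose-stimulated insulin secretion, freshly cut human slices give a lower stimulation index than slices rested for 24 hours. Use the fresh value as your baseline, and your cultures look better preserved than they would against a rested one. For that experiment you rest the tissue, and you report basal and stimulated insulin with the index.

Now look at what we're measuring tomorrow. We're counting live cells and examining structure, and no secretion ratio enters the comparison. We want to know what the tissue was like when it went into the dish. If cells die or acini change during the first night, those changes belong in our answer, and a sample taken the next day would already contain them.

So keep the plan. Stain for viability and fix for architecture on the day you cut, then compare the same donor's slices on day ten.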